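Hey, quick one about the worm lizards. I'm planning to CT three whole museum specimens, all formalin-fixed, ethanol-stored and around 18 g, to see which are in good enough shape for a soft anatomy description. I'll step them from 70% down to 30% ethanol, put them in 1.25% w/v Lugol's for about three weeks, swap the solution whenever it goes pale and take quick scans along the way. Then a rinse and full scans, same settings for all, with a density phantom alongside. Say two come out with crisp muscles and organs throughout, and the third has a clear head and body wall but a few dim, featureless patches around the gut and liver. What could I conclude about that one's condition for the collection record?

Lugol's diffuses inward and binds to soft tissue, so crisp contrast needs both iodine access and intact structure. Understaining usually leaves a continuous dim core behind a front that advances between scans. Decayed tissue stays featureless even after its surroundings have stained.

The gut and liver are deep, so I did wonder about staining time. But an 18 g worm lizard is a narrow cylinder, roughly 1 to 1.5 cm across, leaving the iodine only 5 to 8 mm to travel. Three weeks with refreshed solution should cover that, and two animals of the same size staining throughout supports this. Your interim scans will also show that the patches have stopped shrinking. Gut and liver are exactly where autolysis starts when formalin arrives late.

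So I'd record it as "head and body wall well preserved; localised loss of visceral detail around gut and liver, probably from decay before fixation was complete." It's still useful for head and muscle anatomy, but use the other two for the viscera.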